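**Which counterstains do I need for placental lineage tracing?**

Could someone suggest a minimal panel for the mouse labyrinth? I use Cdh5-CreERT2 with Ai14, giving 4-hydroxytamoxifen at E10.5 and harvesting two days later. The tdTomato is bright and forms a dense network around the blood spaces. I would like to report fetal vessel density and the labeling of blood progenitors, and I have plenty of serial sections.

**Best answer**

Your priority is MCT1 together with MCT4, because part of that network is probably trophoblast. With your timing, tdTomato appears in sinusoidal trophoblast giant cells and the MCT1-positive first syncytial layer, as well as most fetal endothelium. Both circulations thus have red borders, and measuring density from the reporter overestimates fetal vessels.

The MCT4-positive second syncytial layer stays unlabeled. That makes it a useful landmark but a misleading control on its own. Use a confocal and check that red signal on its maternal side belongs to MCT1-positive syncytium or cells with very large nuclei.

Measure vessel density from Endomucin or CD34 on the next section.

For progenitors, add RUNX and c-Kit. Count only cells inside fetal vessels that have both c-Kit and nuclear RUNX, since the giant cells are strongly c-Kit-positive too. Divide the red ones by the total, and expect around 70%.

This pattern is not widely verified, and the proportion of trophoblast labeled is unknown, so confirm it with your own line and dose.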